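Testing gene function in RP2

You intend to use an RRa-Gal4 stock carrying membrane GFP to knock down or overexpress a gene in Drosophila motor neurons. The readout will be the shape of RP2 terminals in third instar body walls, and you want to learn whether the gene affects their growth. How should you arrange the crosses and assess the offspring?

Likely problem: A standard cross may barely target RP2, so its terminals can look normal even if the gene matters. At this stage, a single driver-GFP chromosome marks essentially only aCC, and a pair also marks RP2.

Stock check: Experience differs across labs. Rear larvae with one and two copies in parallel, stain for GFP and HRP, and score RP2 on muscles 2, 9 and 10 using identical settings. Labeling mainly with two copies means you should use homozygotes to see it. Labeling with one means your outcross reaches beyond aCC. If neither shows RP2 despite clear aCC, homozygosity won't suffice.

Effector check: Test for loss or gain of the gene product in RP2 in your final genotype. Lack of GFP doesn't exclude weak or earlier expression.

First fix to try: If the effector isn't acting, combine it with two driver copies and repeat the test, because you may have gained only visibility. Match control dosage.

Decision: Keep the simple cross for aCC, and accept a negative RP2 result only after verifying the manipulation there.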